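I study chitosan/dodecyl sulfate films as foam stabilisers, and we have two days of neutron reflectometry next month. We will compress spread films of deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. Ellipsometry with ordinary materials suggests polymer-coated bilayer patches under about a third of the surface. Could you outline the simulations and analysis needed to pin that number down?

Plan for up to three coverages. The usual joint fit assumes that isotopic substitution leaves the film unchanged, but patches that are plentiful in two compositions can be undetectable in the third. Forcing one value can then bias the coverage and distort the polymer layer.

1. Simulate each contrast from zero coverage to well above a third. For deuterated surfactant on D2O, begin with the monolayer alone. Delete both the bilayer and the chitosan beneath it, keeping the chitosan bound to the headgroups.

2. Work out what each curve can see. A layer's scattering length density is Σφᵢρᵢ, the sum of component volume fractions times their scattering length densities, corrected for proton exchange. Deuterated bilayer nearly matches D2O, so that contrast detects patches mainly through their chitosan.

3. When fitting, share the chain, headgroup and bound-chitosan parameters, with equal moles of chains and headgroups.

4. Share the thicknesses of the bilayer and its chitosan, but let both volume fractions vary by contrast, down to zero. Compare this with a fully shared fit, and keep contrasts tied unless freeing them clearly helps. Do this before altering the bound chitosan to rescue one curve, even if the other two agree perfectly.

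5. Sum the surfactant excess over layers as Γ = Σφd/(N_A V), using surfactant fraction φ, thickness d, Avogadro's number N_A and molecular volume V. Check it against the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. More than about 4.2 μmol/m² supports patches in that composition only.

Whether chitosan shows this effect, and in which direction, is not established. Before you travel, repeat your ellipsometry on several films of each isotopic composition. If a coverage later fits to zero, report "no extended structures resolved", since poor bilayer contrast, film variability or misassigned polymer could contribute.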